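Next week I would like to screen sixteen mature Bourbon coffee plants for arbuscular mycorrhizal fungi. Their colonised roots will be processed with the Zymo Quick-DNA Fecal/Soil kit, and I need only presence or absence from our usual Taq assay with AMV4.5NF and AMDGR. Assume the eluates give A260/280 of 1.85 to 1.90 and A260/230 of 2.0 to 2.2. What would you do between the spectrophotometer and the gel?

I would go directly to PCR. Absorbance misleads when poor ratios persuade someone to throw away usable DNA. That happens with this kit in mature, colonised Garnica coffee roots, whose extracts amplify at A260/280 near 1.1 and A260/230 near 0.3. Your values are those of clean DNA, so no extract faces rejection and there is nothing to rescue. Dilute to your usual working concentration, amplify all sixteen with your routine positive and no-template controls, and score the gel for the band near 300 bp.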